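In larval zebrafish gonads, EdU immersion can leave multiplying germ cells unlabeled while neighboring somatic cells label well. Anyone who trusts the soma as a positive control may wrongly call the germ cells quiescent. Labeling in one cell type does not prove that another would label if it were dividing.

The failure can occur with about 24 hours in 200 µM EdU at 8–13 days post fertilization (dpf). Germ cells may incorporate EdU poorly, or the exposure itself may stall their replication, so a higher dose should not be assumed to help.

When only the soma labels, stain unexposed larvae for phospho-histone H3 (pHH3) and the germ cell marker Vasa. This costs an extra stain and does not measure S phase, but it reveals proliferation that EdU misses. Do not dismiss pHH3 as too sparse: with amplification and nucleus-wide scoring, it can mark roughly half of wild-type germ cells at 10 dpf, though far fewer two days earlier. Match ages closely, and treat the percentage as a relative index, not a division rate.

One workable recipe is to fix in 4% paraformaldehyde overnight at 4°C, detect pHH3 with an HRP-conjugated secondary and tyramide, and score Vasa-positive cells with signal throughout the nucleus. Include a no-primary control. To follow growth, count germ cells through whole gonads in optical sections 5 µm apart at 8, 10, 12 and 14 dpf.

Results differ between labs, so check your own setup. Run your EdU protocol on about ten wild types from 10 to 11 dpf, alongside vehicle-only siblings, and stain for EdU, Vasa and pHH3. Count germ cells in untreated siblings at 10 and 12 dpf. Rising counts without germ cell labeling mean that the assay is missing proliferation.

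Neither the EdU failure nor the high pHH3 percentage should be assumed to carry over to other protocols, stages or species. In a similar system, confirm any EdU negative with counts or a second marker by default, since that costs much less than wrongly reporting quiescence.

EdU remains suitable for somatic gonad cells, and labeled soma does show that it entered the larva and that detection worked. If your germ cells also label reliably, keep EdU, reducing the exposure if it lowers their pHH3 signal or numbers. If counts are flat and pHH3 is scarce, the negative may be real, so repeat at a stage with clear growth. If only the soma labels while germ cell numbers rise, use pHH3 and counts.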